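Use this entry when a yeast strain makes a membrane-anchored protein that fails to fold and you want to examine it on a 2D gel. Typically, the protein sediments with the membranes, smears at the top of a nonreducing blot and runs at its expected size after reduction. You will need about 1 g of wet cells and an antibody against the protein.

The essential rule is to keep detergent away until the membranes enter the complete reducing buffer. Washing with Triton X-100, as for inclusion bodies, can enlarge these aggregates so that most of the target stays in the final pellet. The volumes below are starting points.

1. Lyse in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. This leaves the aggregates in their membranes.
2. Preclear at 800 × g for 5 minutes. Even a brief hard spin can remove the target.
3. Centrifuge the supernatant at 16,000 × g for 45 minutes at 4°C to collect the membranes.
4. Skip washing, or rinse in 1 mL of lysis buffer and spin again. **Add no detergent**, because exposed transmembrane segments probably stick together. Include 1 M NaCl only to strip peripheral proteins, as large chaperones may go too. Rinse out the salt, which disturbs focusing.
5. Drain, add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for an hour at room temperature. CHAPS is acceptable here, and DTT is needed to break the cross-links.
6. Clarify at 16,000 × g for 45 minutes at 20°C, saving both fractions. Add ampholytes to 0.5% to the supernatant for focusing.
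7. Boil the pellet in 4% SDS with DTT and immunoblot equal proportions of each fraction. Recovery equals supernatant signal divided by total signal. The evidence behind this protocol is slim, so test any extra wash against unwashed material.
8. Extract another aliquot without DTT to check for disulfide linkage. Spin for the full 45 minutes, since untreated aggregates sediment more slowly than enlarged ones.
9. Blot the 2D gel, because dissolved protein may still fail to focus. Very basic partners may need non-equilibrium pH gradient electrophoresis.

If a Triton-treated sample will not dissolve, start from fresh membranes or use reducing SDS-PAGE.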